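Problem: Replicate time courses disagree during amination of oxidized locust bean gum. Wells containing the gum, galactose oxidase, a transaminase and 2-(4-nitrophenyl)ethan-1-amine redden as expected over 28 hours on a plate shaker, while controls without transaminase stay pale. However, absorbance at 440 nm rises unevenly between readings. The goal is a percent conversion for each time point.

The color arises when deaminated donor reacts with unused donor and precipitates. In an upright plate, the particles form an opaque suspension whose absorbance is only a rough guide, even after remixing. Captured on adhesive, they form a transparent layer that can be quantified.

**Remedy**

1. Restart with four replicates of 200 µL, adding gum and oxidase to 50 mM HEPES (pH 7.5) with 20 µM pyridoxal phosphate, 10 mM donor and 0.15 mg/mL transaminase.
2. Close all wells tightly with optically clear adhesive PCR film and measure the baseline.
3. Incubate **with the film underneath** and wetted by the liquid, at 600 rpm and 37 °C.
4. Read **with the film on top and still attached**, averaging nine spots per well at 440 nm, then return to inverted shaking. Never reseal, as the signal leaves with the old film.
5. Treat blanks and 0.1–1.0 mM pyruvate standards the same way. Allow about 24 hours for completion, preferably verified by HPLC, and fit a line to the blank-corrected values.
6. Calculate product (mM) as (blank-corrected absorbance − intercept) / slope, and conversion (%) as 100 × product / starting acceptor concentration. Specify whether acceptor means all oxidizable residues or only oxidized ones, because the answer can shift about twofold.

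**Further checks**

If product exceeds 1.0 mM, decrease the volume relative to film area and recalibrate.

Oxidized gum can gel and hold precipitate back. Once the run ends, remove the film, rinse it with water and stick it on a clean plate. Read the film and residual liquid separately. If the liquid is strongly colored, reduce the oxidase stepwise until yield starts to fall.

Recheck linearity and leakage with any new film type, and check standard stability beyond 36 hours. Compare enzymes across the full run, since fast ones may inactivate sooner. The assay tracks donor use, and evidence for its accuracy on polymers is thin, so confirm key yields on the aminated gum itself.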